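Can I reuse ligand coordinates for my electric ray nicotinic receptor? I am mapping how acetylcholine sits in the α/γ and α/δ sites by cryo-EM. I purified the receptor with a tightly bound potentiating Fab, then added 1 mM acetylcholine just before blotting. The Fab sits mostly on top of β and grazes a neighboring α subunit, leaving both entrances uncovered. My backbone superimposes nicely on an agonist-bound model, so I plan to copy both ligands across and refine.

Don't copy them yet, because the site on the grazed α subunit may be empty. A potentiator favors the agonist-bound shape, and yours had the whole purification to impose it. It could have closed that subunit's loop C from a distance before acetylcholine arrived. A closed, empty site would superimpose just as nicely, and a normally saturating dose may not fill it in seconds.

The most useful thing you can do is prepare receptor that meets acetylcholine before the Fab. Make a matched Fab-first sample too, and record the incubation times for both.

Next, list every subunit the Fab touches, however lightly, and trace which lid each carries. Each α supplies loop C to one site. For the Fab-first sample, predict that the grazed α's site may be vacant while the other fills.

Refine both datasets in C1. Within each map, choose a contour that shows strong acetylcholine density at the uncontacted site, and view the other site at that level. Check that the aromatic side chains are equally clear in both, and build only ligands that have density.

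Measure subunit tilt and loop C closure against agonist-bound and antagonist-bound references, ideally obtained with a functionally silent binder. Report these separately from occupancy.

Now compare the preparations. A closed pocket that is vacant only with Fab first supports kinetic exclusion. If it is vacant in both, look into competition, negative cooperativity or poor local resolution.

Finally, measure Fab binding with and without agonist, and record current decay on washout. These describe coupling and trapping, but tighter binding with agonist does not prove that both sites filled on your grid.

The evidence for this effect is slim and comes from a different receptor, without measured entry rates, so treat it as a prediction. It is less likely if the Fab dissociates quickly or the mixture reaches equilibrium, and absent density cannot rule out low occupancy.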